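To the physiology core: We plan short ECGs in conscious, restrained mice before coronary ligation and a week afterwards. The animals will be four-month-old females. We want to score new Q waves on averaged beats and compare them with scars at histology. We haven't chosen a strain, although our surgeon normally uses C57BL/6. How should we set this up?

Restrained recordings after infarction can disappoint when the endpoint must fall from an already low value. Heart rate variability in C57BL/6 can behave that way, probably because of sympathetic predominance. People measuring it should check baselines locally, since results are mixed, and consider C57BL/6 × 129/Sv F1 hybrids, which can start three to four times higher and fall 60–80%, though about half die.

Your endpoint involves no such decline. Q waves reflect the loss of electrically active muscle, and can appear however evenly the beats are spaced. Use C57BL/6 as your surgeon normally does, keep the lead positions consistent, and score each mouse against its own preoperative trace.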